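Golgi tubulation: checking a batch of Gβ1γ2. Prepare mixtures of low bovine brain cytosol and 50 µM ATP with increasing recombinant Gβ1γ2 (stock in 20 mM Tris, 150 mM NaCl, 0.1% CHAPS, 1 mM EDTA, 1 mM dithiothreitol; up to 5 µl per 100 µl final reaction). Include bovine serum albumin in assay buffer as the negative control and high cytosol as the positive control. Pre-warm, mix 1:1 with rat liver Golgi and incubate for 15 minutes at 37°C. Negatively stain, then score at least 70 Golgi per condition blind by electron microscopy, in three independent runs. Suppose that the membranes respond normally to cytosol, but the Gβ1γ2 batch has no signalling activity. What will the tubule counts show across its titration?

Isolated Golgi membranes form tubules when cytosol supplies enough of the necessary activities, including phospholipase A2 enzymes that alter membrane curvature. Low cytosol supports only a little tubulation, leaving room for active Gβ1γ2 to stimulate the machinery and raise the count. That stimulation depends on the protein's signalling activity.

The stock also brings in CHAPS, which the albumin control lacks and which increases along the titration. Could the detergent itself reshape the membranes? The largest addition is a twentyfold dilution of 0.1%, giving 0.005%, or about 80 µM, in the final reaction. This is roughly a hundredth of its critical micelle concentration of 6–10 mM. CHAPS partitions fairly weakly into bilayers, so this amount is unlikely to create or suppress tubules appreciably in 15 minutes. The Golgi never meet the concentrated stock, because it is diluted into the cytosol mixture first. The other additions are also small, at most 7.5 mM NaCl and 50 µM each of EDTA and dithiothreitol.

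The counts should therefore stay flat across the titration, at about the low-cytosol level seen with bovine serum albumin. A few Golgi will bear tubules in every condition, and the runs will scatter, but there should be no consistent trend with dose. High cytosol will give a clear increase, confirming that the membranes can respond. A flat titration beside that working positive control means that the batch fails the check and should be replaced.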